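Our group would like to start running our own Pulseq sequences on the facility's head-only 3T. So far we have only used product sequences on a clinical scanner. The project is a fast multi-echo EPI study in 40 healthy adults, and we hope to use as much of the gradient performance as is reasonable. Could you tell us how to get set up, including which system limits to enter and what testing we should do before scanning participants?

Start with the facility physicist, who can arrange the Pulseq interpreter and confirm research and ethics approvals.

1. Enter this scanner's documented gradient, slew, RF, raster and dead-time values, starting near 80% of maximum amplitude and slew.
2. Obtain its own nerve stimulation model, since whole-body parameters do not transfer. Aim below 80% predicted stimulation, keeping scanner monitoring active. If the gradient is asymmetric, ask whether the left-right limit was measured in the scanner, since bench values can run high.
3. Check timing and the gradient spectrum, avoiding forbidden acoustic bands, which can damage the coil.
4. Run a full-length phantom scan, checking ghosting, heating, drift, SAR, noise levels and reconstruction.
5. Pilot three to five volunteers with fixed head positioning and your final slice angle, asking about facial twitching. Include young adults at your deepest position, where thresholds tend to be lowest.

If stimulation limits you, lengthen the ramps and recover time with twofold acceleration. Keep a product multi-echo EPI as your benchmark and fallback.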